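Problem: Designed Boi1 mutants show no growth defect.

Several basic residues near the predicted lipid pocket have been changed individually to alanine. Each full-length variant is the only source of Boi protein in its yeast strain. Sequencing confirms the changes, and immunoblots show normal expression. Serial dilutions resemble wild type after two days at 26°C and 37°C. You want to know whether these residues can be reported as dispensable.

Possible cause: The defect may lie between the two temperatures tested. Heat stresses a mutant protein, but it also raises PI(4,5)P2, which may help a weakened pocket hold the membrane. A variant can therefore pass at 37°C and fail just two degrees lower.

Action: Spot every variant again at 26, 30, 35, and 37°C, with wild type on each plate. Measure the actual shelf temperatures and read the plates after two days. Confirm any dip and recovery with fresh cultures, then adopt the temperature of poorest growth as restrictive.

Follow-up: At that temperature, compare overexpression of the PI(4,5)P2-producing kinase Mss4 with an empty vector. Improved growth supports lipid compensation but does not prove it.

Reporting: Until the series is done, write "grows at 26°C and 37°C; intermediate temperatures untested," and do not call the residues dispensable. Such reversals are known from few alleles, so your variants may well grow throughout.

Prevention: Put a 35°C plate in the first round of any Boi1 screen, before apparently normal colonies are thrown away.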